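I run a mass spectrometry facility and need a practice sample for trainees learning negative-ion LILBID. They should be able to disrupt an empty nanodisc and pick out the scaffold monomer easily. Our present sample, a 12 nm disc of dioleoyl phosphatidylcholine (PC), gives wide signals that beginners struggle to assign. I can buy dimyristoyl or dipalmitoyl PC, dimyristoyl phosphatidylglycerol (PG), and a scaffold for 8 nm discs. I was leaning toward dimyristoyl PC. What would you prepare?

I would make 8 nm discs with dimyristoyl PG. That lipid should cut the scaffold's load by close to half, and the shorter scaffold should trim it further.

Staying with PC feels safe because an anionic, hydrogen-bonding lipid sounds stickier in vacuum. In practice PG has no such advantage. It matches PC when both have dioleoyl chains and falls well below it with dimyristoyl chains. All three of your PC options cling about equally.

Qualify the batch as follows.

1. Require a single, symmetric size exclusion peak, so that faulty assembly cannot pass for low retention.
2. In 50 mM ammonium acetate near pH 7, turn up the laser until monomers show distinct adducts, then lock the setting.
3. Record the new discs, the old discs and both bare scaffolds.
4. Find how many daltons the lipids add to each monomer's full width at half maximum, and divide by the lipid's mass. Cross-check against the visible adduct ladder.

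The size of the gain is uncertain across instruments, so repeat the measurement before putting a target value in your training notes.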